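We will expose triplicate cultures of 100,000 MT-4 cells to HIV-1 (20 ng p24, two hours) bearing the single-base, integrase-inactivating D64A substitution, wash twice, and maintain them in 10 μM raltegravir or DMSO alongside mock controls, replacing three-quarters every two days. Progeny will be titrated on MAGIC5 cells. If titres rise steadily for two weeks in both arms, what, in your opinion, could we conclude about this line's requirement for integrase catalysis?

Reversion deserves consideration because a single base change could restore integrase activity, and two weeks would allow a rare revertant to spread. That could explain the DMSO arm alone. However, a revertant would remain sensitive to raltegravir, and 10 μM is far above the concentration that inhibits wild-type virus. Escape would require both restored catalysis and strong resistance, which is implausible across replicate cultures showing steady growth. Sequencing the final virus would provide direct confirmation.

Residual inoculum could contribute to early titres, but repeated fourfold dilution would make it decline. A sustained rise requires new infectious particles. MT-4 cells also carry HTLV-1, whose products might conceivably affect the reporter, but negative mock supernatants would exclude that background.

The supported conclusion is that, under these conditions, MT-4 cells sustain productive, spreading HIV-1 infection without integrase catalysis. This is biologically plausible because their HTLV-1 Tax can promote transcription from unintegrated HIV DNA. The experiment does not distinguish episomal expression from occasional insertion by host repair enzymes, show that the integrase protein itself is dispensable, or establish the same behaviour in primary T cells.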